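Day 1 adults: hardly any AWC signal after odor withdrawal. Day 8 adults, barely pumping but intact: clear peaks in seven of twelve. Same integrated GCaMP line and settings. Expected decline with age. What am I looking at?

My best bet is that feeding is suppressing the day 1 response, if you image straight from the lawn. I wouldn't interpret this as a gain with age yet. I would consider these causes, in order:

- Feeding state may differ. In adults straight off food, AWC can stay essentially flat after a brief odor pulse, whereas old worms that barely pump may be effectively fasted and so respond. This varies between labs, so check it with separate day 1 groups held on food-free plates for 0, 15, 30, 60 and 120 minutes.
- The trap may fit the older worms better. Smaller, livelier adults can pull their noses out of the stream or move out of focus. Check the raw movies, confirm delivery with dye while a young worm is loaded, and use a tighter trap or 1 mM tetramisole at both ages.
- Identical settings may not suit both ages, because even integrated reporters change in expression. Compare raw baselines for saturated pixels or signal barely above background, then adjust exposure.
- The old peaks may not be odor responses. Spontaneous activity, which prolonged fasting may increase, can produce peaks, as can pressure changes or autofluorescence moving into the ROI. Real responses should repeat at a consistent delay after withdrawal and disappear with buffer-to-buffer switches.

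Start with the existing movies, checking time off food, nose position, baseline brightness and peak timing. Then interleave both ages, fed and fasted, with at least ten worms per group. Use the shortest fast that gives reliable responses, counting time in the chip. Let them adapt to the blue light for a minute or two, and give three 30-second pulses of fresh isoamyl alcohol at 1:10,000, a minute apart, plus a buffer control. Both AWCs detect this odor, whereas butanone and pentanedione each favor one cell, which could itself explain seven responders out of twelve.

If young worms still fail after fasting, thaw fresh stock or try another AWC line. If they respond to isoamyl alcohol but not your odor, run a concentration series at days 1, 4 and 8. A difference that survives these controls could be a real change in sensitivity with age.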